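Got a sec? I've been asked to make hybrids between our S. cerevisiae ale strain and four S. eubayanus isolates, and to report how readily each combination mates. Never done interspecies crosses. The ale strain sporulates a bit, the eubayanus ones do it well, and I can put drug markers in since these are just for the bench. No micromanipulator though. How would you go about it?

I'd mass-mate spores and select hybrids on double drug, which needs no micromanipulator. Both species' spores can mate as they germinate.

- Put kanMX in the ale strain and natMX in each eubayanus isolate. Targeting HO is convenient, though only some spores will inherit a single-copy marker.
- Sporulate on 1% potassium acetate at 20 to 22°C for 7 to 10 days.
- Digest with Zymolyase 100T, around 0.5 mg/ml, until vegetative cells lyse, then vortex in 0.1% Triton or sonicate briefly. Separating spores reduces mating between siblings.
- Mix about a million spores of each parent on YPD and leave overnight at 22°C, since eubayanus dislikes heat.
- Plate dilutions on G418 (200 µg/ml) plus clonNAT (100 µg/ml), and on each drug alone. Include each parent alone as a control.
- Restreak several colonies per cross and confirm both genomes by species-specific PCR.

Report hybrids per viable marked ale spore plated into the mix, from three independent experiments, with all four isolates sharing each ale preparation. Keep the mating time fixed, as hybrid growth inflates counts, and report germination separately so that dead spores aren't mistaken for poor mating.

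Test ale spore viability first, as it's the likeliest obstacle. If it's hopeless, use rare mating: mix about 100 million vegetative ale cells with eubayanus spores for several days, then select. Expect few hybrids, with higher ploidy.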